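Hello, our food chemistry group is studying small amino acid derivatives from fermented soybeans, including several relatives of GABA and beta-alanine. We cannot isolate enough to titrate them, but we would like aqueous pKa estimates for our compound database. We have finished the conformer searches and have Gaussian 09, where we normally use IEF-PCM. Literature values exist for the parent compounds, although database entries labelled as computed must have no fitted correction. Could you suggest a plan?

A continuum calculation never keeps all of a molecule's electron density inside its cavity, and the leakage is especially marked for anions and zwitterions like yours. How it is treated affects the pKa. With UAKS cavities, your usual model can be high by about two units, and you have no fitted correction to remove that.

My first choice would be D-PCM with explicit escaped-charge compensation. For standard amino acids it tends to save half a unit to a unit of error. The evidence goes no further than that family, so start with your parent compounds.

1. Take the lowest conformer of each charge state, optimize it in water with IEF-PCM/6-31+G*, and calculate its thermal correction there.
2. Get final energies from `M062X/6-311++G** SCRF=(DPCM,Solvent=Water,G03Defaults,Read)`. The trailing PCM block needs `Radii=UAKS`, `Alpha=1.2`, `Surface=SES` and, above all, `ICOMP=4`. D-PCM alone will not give you the advantage.
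3. Read one output before launching the batch. You should see charge compensation as well as cavitation, dispersion and repulsion. Please keep the basis and cavity as written, since extra basis functions tend to raise pKa and cavity changes can move it by many units.
4. Put water and hydronium through the same steps. The model solvates the proton several kcal/mol too weakly, so mixing in experimental values may undo useful cancellation.
5. Combine energies and thermal corrections for HA + H2O → A⁻ + H3O⁺, with every species at 1 M and 298 K. Divide ΔG in kcal/mol by 1.364 and subtract 1.74.
6. Add hydroxide and check water autoionization, this time subtracting 3.48. You should get a pKw near 15–16.
7. Run GABA, beta-alanine and other known relatives with both solvent models. Look at signed errors for each group type, then use whichever model holds up better.

In the database, I would flag uncertainties of at least one unit for carboxyls, about two for amino groups and about three for ionizable side chains.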